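A band near 50 kDa can appear on a leaf immunoblot when reductant is omitted. It looks like the target protein bonded to a partner, but may be background, probably on the abundant enzyme Rubisco. Why that background increases is unknown.

On a pulsed-field gel, a large circular bacterial plasmid stays in the well until a nuclease opens it. It can then land on a linear plasmid of similar length, so that two are counted as one.

The chemistry differs, but both mistakes treat a position as an identity.

**Apply this**

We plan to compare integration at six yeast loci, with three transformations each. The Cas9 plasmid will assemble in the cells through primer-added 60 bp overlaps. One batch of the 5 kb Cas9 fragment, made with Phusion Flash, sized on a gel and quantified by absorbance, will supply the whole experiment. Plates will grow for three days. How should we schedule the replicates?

| Case | Expected occupant | Possible other occupant |
|---|---|---|
| Leaf blot | Target complex | Rubisco background |
| Plasmid gel | Linear plasmid | Opened circle |
| Cas9 band | Complete fragment | Fragment missing an overlap |

A lost overlap changes the length by about 1%. Yeast can circularize the marker and origin without Cas9, so every locus could score low. Replicates sharing one batch would repeat the bias.

**What to schedule first**

Long high-fidelity products can apparently lack intact ends, which may matter more than point mutations. The evidence is narrow and the mechanism unsettled, so let a test choose the enzyme.

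- Re-amplify every purified, diluted fragment with primers of about 20 nucleotides matching its outermost bases.
- Include a no-template reaction and, if available, an assembled plasmid. If the plasmid also fails, troubleshoot the test.
- Remake failing fragments from the original template with PrimeSTAR GXL, accepting its lower stated fidelity, and retest.
- Only then book the replicates, using about 50 fmol of each verified fragment.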